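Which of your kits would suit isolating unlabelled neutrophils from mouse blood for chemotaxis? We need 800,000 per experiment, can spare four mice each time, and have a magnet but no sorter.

I'm an AI assistant and don't sell kits, but I'd choose immunomagnetic negative selection, which leaves neutrophils unlabelled. Your magnet decides which:

- For a column-free tube magnet, use STEMCELL's EasySep Mouse Neutrophil Enrichment Kit, which has a blood protocol.
- For a MACS separator, consider Miltenyi's mouse Neutrophil Isolation Kit, checking the blood protocol and columns with them first.

Your target is tight. Four mice give about 3 to 4 mL of blood, typically containing 0.5 to 1 million neutrophils per mL, sometimes fewer in young C57BL/6 females. At 40 to 50% recovery, expect roughly 0.6 to 2 million cells, so run a pilot.

Collect by terminal cardiac puncture into EDTA-wetted syringes, pool, and lyse red cells as the protocol directs. Check Ly6G and CD11b purity on a spare aliquot, return the rest to medium containing calcium and magnesium, and use them within two hours.

If you fall short, a 96-well chemotaxis plate at 50,000 cells per well gives four conditions in triplicate from 600,000 cells. If circulating cells aren't essential, one mouse's marrow provides several million neutrophils, though they are less mature.

Platelet-bound neutrophils can be lost during selection. If recovery is poor and many starting neutrophils are CD41-positive, consider depleting donor platelets with anti-GPIbα before bleeding, with ethics approval. The gain is uncertain, so compare yield and chemotaxis against isotype-treated donors.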